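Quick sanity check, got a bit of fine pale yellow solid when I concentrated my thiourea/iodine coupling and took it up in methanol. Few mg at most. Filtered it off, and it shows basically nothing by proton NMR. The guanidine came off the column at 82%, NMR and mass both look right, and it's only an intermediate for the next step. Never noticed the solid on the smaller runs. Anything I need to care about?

No, that is almost certainly elemental sulfur, the normal by-product when iodine desulfurises a thiourea. It is pale yellow, barely soluble in methanol and has no protons, which fits everything you saw. Each millimole of thiourea can give up to 32 mg, so on the smaller runs there was probably just too little to notice.

With an 82% yield and the right NMR and mass, I would carry on without characterising the solid. A little sulfur can survive a column unseen by proton NMR, but whether that matters depends on your next step:

- For an ordinary deprotection, acylation or coupling, use the material as it is.
- For a hydrogenation or other metal-catalysed reaction, remove any traces first, because sulfur poisons catalysts. It also reacts with phosphines and phosphoramidites.

In those sensitive cases, run a heavily spotted TLC in hexanes and look for a UV-active spot near the solvent front. If there is one, load the material on a short silica plug, flush the sulfur through with hexanes, then elute your guanidine with the usual solvent.

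On future batches, keep the methanol filtration as part of the workup, since it removes most of the sulfur for very little effort. Chilling the mixture first drops out a bit more, provided your product stays dissolved.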